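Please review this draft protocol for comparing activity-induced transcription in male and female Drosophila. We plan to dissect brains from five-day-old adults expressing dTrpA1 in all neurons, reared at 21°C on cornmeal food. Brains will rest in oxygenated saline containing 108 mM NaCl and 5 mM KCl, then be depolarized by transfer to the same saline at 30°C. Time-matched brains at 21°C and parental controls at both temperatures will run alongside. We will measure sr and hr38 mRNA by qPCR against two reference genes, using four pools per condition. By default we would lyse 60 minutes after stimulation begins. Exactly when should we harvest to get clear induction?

Your harvest has to fall late enough for mature transcripts to accumulate, but before the response fades or the explants deteriorate. Both hr38 and sr are immediate early genes, and insect activity-regulated transcripts generally build over tens of minutes. My recollection is that both are well elevated at about an hour, with hr38 possibly still rising at 90 minutes. I am relying on memory for those kinetics, but you need only a clear signal, which does not require hitting the exact peak.

The most plausible route to a flat result would be inadequate stimulation. However, dTrpA1 opens above roughly 25°C, so rearing and resting at 21°C keep it largely closed, while 30°C activates it strongly. A fly brain transferred into warm saline equilibrates within seconds, and the channel depolarizes neurons directly, so neither the loss of sensory input nor the ordinary 5 mM KCl is an obstacle. Your sodium and potassium values match standard adult fly saline, which I take to include its usual calcium. Brains remain physiologically active in that solution for hours when oxygenated.

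You could also be misled if dissection or warming induced these genes independently of dTrpA1. The rest period and time-matched 21°C brains account for dissection, and the parental controls at both temperatures reveal any response to heat itself, including that from endogenous TrpA1. Two reference genes guard against a shifting denominator. Males and females might differ in kinetics, which means your comparison describes induction at the chosen time, but that is no reason to expect either sex to lack a response at an hour.

I see little risk of missing induction with the protocol as drafted. Keep the brains at 30°C throughout stimulation and lyse them 60 minutes after transfer, with the controls on the same schedule.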